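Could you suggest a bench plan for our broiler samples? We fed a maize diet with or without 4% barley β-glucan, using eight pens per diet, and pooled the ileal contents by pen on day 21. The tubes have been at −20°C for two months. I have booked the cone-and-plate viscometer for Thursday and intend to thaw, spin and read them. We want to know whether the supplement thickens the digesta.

Give half of each supernatant 10 minutes at 80°C in a closed tube, then mix and cool it. Read it alongside the untreated half at matching temperature and shear rate. Otherwise you risk a false negative, because frozen storage can mask nearly the entire β-glucan response.

Heat the maize-only samples as well, since their viscosity should also climb. Present both sets, taking the difference between heated groups as your effect.

The evidence is limited and comes from pigs, so compare with fresh broiler digesta before treating these values as physiological.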